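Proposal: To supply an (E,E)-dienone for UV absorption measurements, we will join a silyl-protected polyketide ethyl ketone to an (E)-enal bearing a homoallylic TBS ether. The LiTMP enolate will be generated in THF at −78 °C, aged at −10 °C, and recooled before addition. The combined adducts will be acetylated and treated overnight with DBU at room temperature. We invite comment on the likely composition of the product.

Review: The obvious concern is further elimination to a triene, but that is a problem with a homoallylic benzoate, and your TBS ether avoids it.

I am more interested in the unstated assumption that the last reaction will choose the most stable product, whatever mixture enters it. Stability guarantees that outcome only if there is a working route to equilibrium. Otherwise each precursor can deliver its own product ratio, and a choice made several operations earlier shows up in the final material.

The precursors here are the aldol acetates, and the early choice is ageing at −10 °C, which may change enolate geometry or aggregation and so the diastereomer mixture. With a saturated aldehyde, ketones of this class give about 3:1 E/Z when enolized above −30 °C. For your enal that is only a planning estimate, but I would suspect substantial Z at the new double bond. You could then report an absorption coefficient for the E,E compound that really belongs to a mixture.

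Please revise the proposal to recognise that enolization temperature can govern alkene geometry, and that DBU cannot be assumed to correct it. Specify 2 equivalents of LiTMP, 30 minutes at −78 °C, and 20 minutes at an internal temperature no higher than −50 °C, followed by 1.5 equivalents of enal at −78 °C. This cold procedure works with enals. Take a small batch through elimination and integrate the crude β-vinyl signals, looking for E near δ 7.0, before recording any UV spectra.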